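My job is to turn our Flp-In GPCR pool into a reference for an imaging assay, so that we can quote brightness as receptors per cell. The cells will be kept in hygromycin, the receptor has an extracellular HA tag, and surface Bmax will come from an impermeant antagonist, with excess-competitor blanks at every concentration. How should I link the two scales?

Nonspecific binding would be most people's first concern, but the blanks take care of it. What bothers me is pairing a number averaged over everybody with a signal read from individuals. Unless both cover the same population, the conversion is biased, and individuals with no signal are easily left out.

Binding averages over every cell, while software that finds cells by receptor stain sees only expressers. If half are negative, the visible ones carry twice the bulk mean, and every sample I calibrate will read half its true value.

I can't assume clone-like expression from one integration site plus resistance. Some receptors give uniform pools, and others, inexplicably, give everything from undetectable to very bright. Until I look, I should carry both narrow and broad possibilities, with up to half negatives as a stress test.

So I'll stain chilled live cells for HA, find them by their nuclei, and use parental cells for background and threshold. I'll calculate M = 0.602 × Bmax (fmol/mg) × protein per cell (pg). Then I'll equate M with the mean corrected intensity of all cells, negatives included, checking that the brightest don't saturate the camera.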